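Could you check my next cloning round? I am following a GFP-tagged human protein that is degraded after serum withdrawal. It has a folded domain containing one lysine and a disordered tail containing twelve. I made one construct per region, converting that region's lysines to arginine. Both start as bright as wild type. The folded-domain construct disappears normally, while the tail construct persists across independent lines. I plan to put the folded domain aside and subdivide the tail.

Go ahead and subdivide the tail. Normal disappearance can mislead when a domain carries many substitutions, because some may cancel the stabilizing effect of another. Your folded domain has just one lysine, so that construct is already a single-site test, with no additional changes to hide anything. The tail construct also gives you a positive result to follow. Divide its lysines into three groups of four, repeat the serum withdrawal beside wild type, and split whichever group persists. If none does, combine groups, since tail lysines may substitute for one another.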